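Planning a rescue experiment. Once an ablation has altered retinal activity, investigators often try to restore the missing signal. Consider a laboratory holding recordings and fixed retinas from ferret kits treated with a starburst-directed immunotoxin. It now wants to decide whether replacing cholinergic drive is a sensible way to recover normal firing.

This rescue presumes that starburst loss caused the defect. Yet an antibody that stains selectively can deliver toxin more widely, depleting horizontal cells equally while leaving most ganglion cells and apparently normal photoreceptors. How often this happens is unknown, so examine the stored tissue first.

Label full-depth sections for ChAT and calretinin, and count each class separately, including horizontal cells. Compare their losses, calculated as 1 − (treated density / control density). Substantial horizontal cell loss, confirmed with calbindin, leaves the premise unproven and would make a failed rescue ambiguous. Test that premise with a more selective manipulation.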